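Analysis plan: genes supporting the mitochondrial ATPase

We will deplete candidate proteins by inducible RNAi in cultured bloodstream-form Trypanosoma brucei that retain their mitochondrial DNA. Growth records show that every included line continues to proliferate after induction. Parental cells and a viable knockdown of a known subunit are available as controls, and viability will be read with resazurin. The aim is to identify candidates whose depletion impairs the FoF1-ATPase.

The primary outcome will be log[EC50(uninduced)/EC50(induced)] for carboxyatractyloside, which inhibits the carrier importing the enzyme's ATP. Surplus enzyme capacity makes growth uninformative, and direct inhibition discriminates poorly. With strong depletion, we expect roughly twofold sensitization to oligomycin but an order of magnitude or more to carrier blockade. Because supporting evidence is limited, we will first compare both drugs in the controls, judging shifts against replicate scatter. Hits must exceed parental variation in log ratios. Native immunoblots, carrier blots and safranin O assays will then help separate enzyme defects from supply defects.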